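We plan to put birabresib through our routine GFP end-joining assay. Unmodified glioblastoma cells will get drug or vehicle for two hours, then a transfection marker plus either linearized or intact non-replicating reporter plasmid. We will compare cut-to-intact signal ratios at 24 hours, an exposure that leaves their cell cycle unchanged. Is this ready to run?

The usual objection is that the drug might shift cells between cycle phases, but your exposure doesn't.

A subtler concern with any reporter in treated cells is that the treatment may create signal of its own. This BET inhibitor can turn cells with integrated EJ2-GFP green without nuclease, masking inhibition. Such lines need a no-nuclease control for each drug, and a plasmid remeasurement if background rises.

That artefact needs a reporter residing in the genome, however, and your unmodified cells have none. Your substrate arrives already cut, and the intact plasmid accounts for drug effects on expression.

Run it as written. Normalize each signal to the transfection marker, calculate 100 × cut/intact, and report plasmid repair under drug relative to vehicle.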